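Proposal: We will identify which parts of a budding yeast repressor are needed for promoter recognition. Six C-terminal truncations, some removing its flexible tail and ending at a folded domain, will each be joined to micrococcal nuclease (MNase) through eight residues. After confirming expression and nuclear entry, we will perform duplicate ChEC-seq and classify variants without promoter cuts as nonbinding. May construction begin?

Review: The classification treats the absence of one downstream response as the absence of the activity. That discards any candidate that has the activity but can't produce the response. Coral toxicologists face this when a solvent leaves survival and colour normal, although the animals, for reasons unknown, are ejecting their digestive filaments in distress.

Here a variant must both bind and present MNase to the DNA. Eight-residue linkers can abolish cleavage, probably when the attachment point is too distant, and your truncations move that point. Removing the tail may simply remove the slack that the enzyme needs. You would then credit the tail with a role in recognition that it doesn't have.

Please build the whole series with a linker of about 33 residues, placing 3×FLAG between repressor and MNase. The shorter one promises neither finer cuts nor orientation, for which the choice of terminus is the better tool. Since even 33 may not suit every truncation, check silent variants by chromatin immunoprecipitation. Classify from cuts about 30 seconds after calcium addition, and don't count late peaks at poor motifs as retained binding without independent evidence.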